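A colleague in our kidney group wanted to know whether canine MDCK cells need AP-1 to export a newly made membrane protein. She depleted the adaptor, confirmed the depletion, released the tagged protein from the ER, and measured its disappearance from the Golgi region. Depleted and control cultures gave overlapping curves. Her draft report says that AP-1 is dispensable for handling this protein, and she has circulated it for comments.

The curves support only the statement that bulk exit speed is preserved. Cells lacking AP-1 can empty the Golgi through microtubule-dependent tubules that apparently skip sorting, and a regional intensity measurement counts this as successful export. That behavior is known mainly from HeLa cells, so she must check it in MDCK.

She should image both cultures with and without nocodazole, starting with 10 µM for four hours before release and keeping it on. The test is interpretable only if stacks disperse and controls continue exporting. She should follow all marker-positive stacks for two hours, measure arrival separately, and fit the post-peak signal to F(t) = A·exp(−t/τ) + C. If τ(depleted)/τ(control) is consistently higher in nocodazole, a bypass probably concealed the defect.

She should also film carriers without the drug, adding a second cargo that controls package separately. Excess tubules containing both would suggest faulty sorting despite normal speed.

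Any delay revealed would establish a role in microtubule-independent export, without quantifying AP-1's normal workload. For now, "dispensable" should come out.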